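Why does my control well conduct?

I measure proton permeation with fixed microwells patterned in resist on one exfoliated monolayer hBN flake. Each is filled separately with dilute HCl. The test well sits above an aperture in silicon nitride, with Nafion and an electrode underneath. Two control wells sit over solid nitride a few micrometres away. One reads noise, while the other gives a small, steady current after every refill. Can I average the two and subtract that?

Hold off until you know whether a wrinkle joins the conducting well to an aperture. Monolayer hBN passes protons, and a wrinkle leaves a tunnel underneath it. Protons could enter through the well floor and travel beneath the resist wall to the Nafion, probably in trapped water. Your nitride and seal could both be perfect, and you would be subtracting real permeation.

Rinse the device and take AFM height and adhesion images of both control floors and any exposed flake around them. Use the finished device, since applying Nafion creates wrinkles. Look for ridges a few nanometres tall and tens of nanometres across, and follow them towards every nearby aperture, including those of adjacent devices. If resist hides the route, the connection remains unconfirmed.

If a ridge makes the connection, report that well separately and use a flat-floored control as the blank, after confirming that it wets. If none does, test for failed seals or damage.

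This route has rarely been documented and its reach is unknown, so distance alone cannot qualify a control.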